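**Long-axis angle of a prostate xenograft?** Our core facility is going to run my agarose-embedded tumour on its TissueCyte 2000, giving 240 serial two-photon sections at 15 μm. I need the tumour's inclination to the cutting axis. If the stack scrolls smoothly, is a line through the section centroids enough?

**Best answer:** TissueCyte 2000 stacks of tumours in agarose creep sideways by up to a few hundred microns overall, although adjacent planes agree within about 20 μm. Your centroids would count that as inclination.

Surround the tumour with spherical fluorescent beads about 90 μm wide. A sphere's slices share one centre, so apparent movement reveals plane offsets. Fit these jointly and plot x and y against depth. Subtract shifts common to all sides, and verify that beads withheld from the fit stand upright. Then fit your line and confirm its angle against an independent reference.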